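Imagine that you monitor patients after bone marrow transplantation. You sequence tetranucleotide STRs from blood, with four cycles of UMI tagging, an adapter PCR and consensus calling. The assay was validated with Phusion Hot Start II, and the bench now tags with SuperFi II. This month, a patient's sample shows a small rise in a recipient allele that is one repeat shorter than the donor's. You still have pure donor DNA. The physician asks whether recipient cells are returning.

Most people would subtract the validated background and report the remainder as recipient. The flaw is that this background belongs to the old enzyme. Slippage turns donor alleles into products one repeat shorter, exactly where you are looking, and tagging with SuperFi II can about double that stutter. Yes, both enzymes proofread, and both have a DNA-binding domain. Those features don't predict slipping.

Can four cycles really matter? They can matter more than the whole adapter PCR, even in uncollapsed reads. And consensus shrinks both backgrounds by a similar factor, so double stays roughly double. An early slip can become its family's majority.

So take your pure donor DNA and tag replicates with each enzyme, leaving the adapter step alone. Locus by locus, divide n−1 reads by all assigned reads, first raw and then after consensus with at least three reads per family. Don't simply double the old cutoff, because that factor is thinly supported and may depend on the lot. Judge each patient sample against the background for its own enzyme, and then answer the physician.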